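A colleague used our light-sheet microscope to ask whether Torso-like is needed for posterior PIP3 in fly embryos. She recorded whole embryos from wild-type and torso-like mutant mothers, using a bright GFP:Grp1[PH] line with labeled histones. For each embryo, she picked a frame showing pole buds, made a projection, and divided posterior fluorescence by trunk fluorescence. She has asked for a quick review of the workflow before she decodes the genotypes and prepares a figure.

Strongly expressed Grp1[PH] can remain concentrated at the poles when Torso signaling is gone, including when Torso-like is missing. Without the receptor, the bright region can even expand. The sensor might bind other phosphoinositides when PIP3 runs low, though this is untested, and folded membrane or another PIP3 source could contribute. Light-sheet optics remove none of these possibilities, so her ratio could conceal or invert a real drop.

Her choice of frame is the other major problem. Wild-type buds have little Torso to lose because GCL degrades it. The deficit from losing Torso can be visible at cycle 10 metaphase yet absent two and a half minutes before.

I recommend the following revision.

1. Check that the instrument resolves individual bud rims. Otherwise, glue embryos posterior down and use a confocal with a 60× oil objective. Acquire 20 µm at 1 µm spacing every 30 seconds.
2. Use the histones to synchronize recordings on cycle 10 metaphase, including the five minutes before it.
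3. Outline buds and nuclei in the unprojected volumes.
4. Subtract the eroded bud from the dilated bud to cover the rim, and subtract the nucleus from the eroded bud to obtain cytoplasm. Keep rim pixels exceeding 105% of the perinuclear cytoplasmic mean.
5. Divide each bud's raw rim mean by its raw cytoplasmic mean, and average within each embryo and frame.
6. Show every time point, but run the Mann–Whitney test on embryos at one preselected time. Metaphase is the choice for Torso loss, and a separate pilot should confirm it for Torso-like.

She should add gcl mutants as a high control and keep true wild type as baseline, since gcl heterozygotes read high. A parallel shift in a PIP2 sensor would suggest geometry. She should also try other cutoffs, because selecting bright pixels compresses differences. Support for this approach is limited to one sensor and small samples, so her ratios remain relative and deserve confirmation in a dimmer line.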